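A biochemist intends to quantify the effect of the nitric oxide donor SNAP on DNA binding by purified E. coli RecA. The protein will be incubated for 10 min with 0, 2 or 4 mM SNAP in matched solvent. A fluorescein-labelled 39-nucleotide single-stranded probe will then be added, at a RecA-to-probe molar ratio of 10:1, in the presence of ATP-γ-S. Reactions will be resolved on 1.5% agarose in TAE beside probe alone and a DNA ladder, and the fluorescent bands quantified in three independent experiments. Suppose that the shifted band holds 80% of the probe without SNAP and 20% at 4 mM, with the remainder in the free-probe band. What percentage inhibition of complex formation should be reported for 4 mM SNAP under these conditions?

I am reading where the fluorescein ends up, so I first ask whether SNAP could move probe into the free band without affecting RecA binding. SNAP is a small molecule with no strong affinity for DNA, and it separates from the probe during electrophoresis. Any chemical modification of bases over this short exposure should be slight, and would change mobility far less than a coat of RecA does. It could hardly make a nucleoprotein complex run as a free 39-mer.

Could SNAP instead hide fluorescence? It would have to dim the bound probe selectively and severalfold, which is implausible once both bands are sitting in TAE. Uniform dimming cancels when I use fractions within each lane. The lost shifted signal also appears as free probe, which argues against material being trapped in the wells. If SNAP left complex formation alone, I would expect about 80% shifted in every lane.

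I would therefore report 75% inhibition of complex formation at 4 mM SNAP, calculated as (80 − 20)/80 × 100, relative to the solvent control. That corresponds to a fall of 60 percentage points in bound probe under these conditions, without establishing that nitric oxide itself is the active species.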